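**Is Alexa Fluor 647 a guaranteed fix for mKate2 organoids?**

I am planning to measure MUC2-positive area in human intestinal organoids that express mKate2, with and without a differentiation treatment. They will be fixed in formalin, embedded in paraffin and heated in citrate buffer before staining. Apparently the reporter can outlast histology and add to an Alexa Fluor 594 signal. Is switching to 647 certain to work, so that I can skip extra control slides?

**Best answer**

Most people would first keep 594 and raise the cutoff, but that loses real staining too when reporter and dye are similarly bright. Changing channels is the right move, and 647 is the best starting choice. It is not a guarantee, because the new channel still has to be empty in your samples at your settings.

The reporter is known to survive paraffin processing when virally expressed in mouse bronchial lining. For citrate-heated organoids, allow for interference and look for it directly.

Embed mKate2 and parental organoids alike, covering both treatment conditions. Carry sections through everything, citrate included, with no antibodies. Photograph them at the exposure and threshold you mean to use, keeping the display identical. You want neither line to cross the threshold. When only the mKate2 line crosses, reporter light is entering that channel. When both cross, you have autofluorescence to address. Alexa Fluor 488 is another option where green background is low.

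Go with 647, give Texas Red to the reporter, and keep the control slides to set your cutoff.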